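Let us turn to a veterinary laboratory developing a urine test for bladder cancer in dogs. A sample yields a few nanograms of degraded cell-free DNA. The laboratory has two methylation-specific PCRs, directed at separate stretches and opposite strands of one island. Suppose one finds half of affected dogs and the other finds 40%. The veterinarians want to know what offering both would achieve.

A positive result begins with a rare tumor fragment landing in the tube. Breakage has separated the two stretches, and bisulfite has made the strands distinct templates, so one assay often finds dogs the other misses. Expecting just 50% overlooks this.

Under independence, the second assay catches 40% of the missed half, adding 20 points. Keep about seven tenths of that, since both depend on shedding, and predict 64%. Repeat the arithmetic for unaffected dogs, because false alarms mount too. Seven tenths is a rough guide borrowed from limited human evidence, so verify it in canine urine.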